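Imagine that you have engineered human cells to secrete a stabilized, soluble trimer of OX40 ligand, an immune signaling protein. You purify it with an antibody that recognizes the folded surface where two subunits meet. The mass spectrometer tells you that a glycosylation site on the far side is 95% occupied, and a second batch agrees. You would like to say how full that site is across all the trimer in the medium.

Now, which molecules reached the instrument? Only those with the shape the antibody recognizes. If poorly glycosylated trimers bind less well, they wash away, taking their empty sites with them, however distant those sites are from the epitope. Your 95 could really be 75 or lower, and your second batch lost the same molecules.

To see the whole population, catch it by a tag. Grow at least two independent batches of tagged protein, and send part of each to the antibody and part to tag resin. Follow tag capture with size exclusion to remove monomers and dimers. Confirm the size on a native gel, remembering that folding remains unverified.

Then treat both samples alike and calculate glycosylated signal over glycosylated plus unglycosylated signal. Go site by site, asking whether the routes disagree more than the batches do. Label both results, and quote the tag result for secreted trimer.

We have little evidence on how this bias varies among proteins and antibodies, so that comparison is how you learn its size and direction for yours.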